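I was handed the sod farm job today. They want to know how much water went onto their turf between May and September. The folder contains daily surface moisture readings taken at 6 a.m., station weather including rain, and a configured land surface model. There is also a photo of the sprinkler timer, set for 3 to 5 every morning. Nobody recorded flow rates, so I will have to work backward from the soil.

Above all, I must put the timer's hours into every candidate run before fitting amounts. Equal water dribbled out continuously can leave the model drier overall, beyond any effect of sampling just after watering. With 0.01 cm³/cm³ potentially worth a fifth of the total or more, I could report half again too much. Reports on this conflict, so I'll simulate a known amount on the timer's schedule and fit it both ways. I'll score the seasonal error, since a beautiful weekly correlation wouldn't reveal the excess.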